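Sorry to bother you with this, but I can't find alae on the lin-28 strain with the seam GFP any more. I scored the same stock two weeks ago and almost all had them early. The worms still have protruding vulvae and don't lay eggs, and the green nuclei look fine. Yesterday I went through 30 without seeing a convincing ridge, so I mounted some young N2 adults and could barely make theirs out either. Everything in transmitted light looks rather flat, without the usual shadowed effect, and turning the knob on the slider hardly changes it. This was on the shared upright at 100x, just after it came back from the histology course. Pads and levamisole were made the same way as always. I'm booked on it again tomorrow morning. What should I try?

The microscope is almost certainly no longer set up for DIC. Your N2 adults should have obvious alae, so there is no reason to suspect the strain.

Most likely the polarizer or analyzer was pulled out for the histology course, which would explain the unresponsive knob. Put both back in. Next, check that the condenser turret is at the DIC position matching the 100x objective, since it was probably left on brightfield, and that the correct objective slider is fully seated. If the image is still flat, remove the slider and turn the condenser to brightfield. The field should go nearly black, and if it doesn't, rotate the polarizer until it does. Then restore both prisms.

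Focus on a worm, set Köhler illumination, open the condenser aperture most of the way, and turn the knob to just off the darkest setting. If the shadows return but look hazy, clean the objective and use fresh oil.

Start tomorrow with young N2 adults lying on their sides, focusing on the top surface above the seam. Once their ridges are crisp, rescore lin-28 and disregard yesterday's count. If you can't get there in fifteen minutes, ask the facility manager whether a component was removed, and borrow another DIC microscope. Photograph the working settings for next time.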